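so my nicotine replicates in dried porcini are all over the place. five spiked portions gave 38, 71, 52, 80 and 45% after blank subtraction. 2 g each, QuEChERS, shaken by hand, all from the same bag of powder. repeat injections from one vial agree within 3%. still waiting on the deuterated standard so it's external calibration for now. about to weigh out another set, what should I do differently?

Make the extraction alkaline. Nicotine is mostly protonated at ordinary QuEChERS pH, so it partitions poorly and variably.

Soak each 2 g in 10 mL water for 15 minutes, then adjust to pH 10 to 11 with sodium hydroxide. Add 10 mL acetonitrile and shake for 10 minutes, mechanically if possible. Use unbuffered salts, shaking immediately to prevent clumps. Skip any evaporation, or acidify first, because the free base is volatile.

Mix the bag well and include three unspiked portions and a reagent blank. Porcini often contains nicotine, so scattered blanks would implicate your subtraction. In that case, regrind and spike at several times the background.

Until the deuterated standard arrives, use matrix-matched calibration. If scatter persists, spike an aliquot of each final extract to check for variable suppression.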